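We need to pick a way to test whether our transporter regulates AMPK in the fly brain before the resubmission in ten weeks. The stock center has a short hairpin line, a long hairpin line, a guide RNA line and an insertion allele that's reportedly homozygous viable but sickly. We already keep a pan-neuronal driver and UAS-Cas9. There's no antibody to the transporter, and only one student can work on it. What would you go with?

I'd make the short hairpin the main experiment and run the guide RNA line alongside as independent confirmation. Short hairpins generally work well in neurons without extra Dicer-2, and you can verify them by qPCR. Agreement with CRISPR answers the off-target objection, and one student can manage both.

1. In weeks 1 and 2, order both lines, plus a control hairpin with no fly target (such as luciferase) and a control guide, matched for vector, background and landing site. Add two hairpins against unrelated genes. Start combining the driver with UAS-Cas9 now if they're separate, and test your phospho-AMPK blot (Thr172 antibodies recognise the fly site).
2. In weeks 3 to 5, cross at 25°C with several independent vials per genotype. Cross every control hairpin to the driver, because neuronal hairpin expression alone may raise head phospho-AMPK two- to threefold. Give the control guide flies Cas9 too, since it can be toxic by itself.
3. In weeks 5 to 7, collect adults of one sex at five to seven days old. Snap-freeze them fed, without CO2, at the same hour. Blot four or five replicates of about 20 heads, lysed with phosphatase inhibitors, normalising to total AMPK if your antibody detects it in flies, or otherwise total protein. Measure the knockdown's effect against the non-targeting hairpin, and if it falls within the spread of the control hairpins, let CRISPR decide. Check the hairpin by qPCR and the guide by sequencing its target, since edited genes can still make normal amounts of RNA.
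4. Keep weeks 8 to 10 for a repeat and the figure, setting up those crosses by week 6.

Heads contain glia, fat body and other tissue that will dilute both the knockdown and the AMPK change, so use dissected brains if either looks marginal. Also check Fly Cell Atlas today, because if the transporter is mainly glial you'll want repo-Gal4.

The long hairpin is the fallback if either line fails, ideally with UAS-Dicer-2 and a different target region, so order it now too, with its own long non-targeting control. Agreement between two hairpins won't exclude a general RNAi effect. I'd skip the insertion, because sickness alone can activate AMPK, and backcrossing and rescue won't fit in ten weeks. It becomes worthwhile later if you want a whole-animal phenotype to rescue in neurons.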